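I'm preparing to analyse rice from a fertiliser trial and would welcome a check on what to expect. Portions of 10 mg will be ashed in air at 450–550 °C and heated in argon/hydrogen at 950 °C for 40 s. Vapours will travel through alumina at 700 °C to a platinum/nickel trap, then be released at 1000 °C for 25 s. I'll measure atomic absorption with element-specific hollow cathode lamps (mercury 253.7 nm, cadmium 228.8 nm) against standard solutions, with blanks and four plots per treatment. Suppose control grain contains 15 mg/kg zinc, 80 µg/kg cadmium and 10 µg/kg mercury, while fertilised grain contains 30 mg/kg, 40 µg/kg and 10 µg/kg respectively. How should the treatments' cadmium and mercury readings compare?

Let's put the amounts on the board. A control portion holds 0.8 ng cadmium, 0.1 ng mercury and 150 ng zinc. A fertilised portion holds 0.4, 0.1 and 300 ng respectively.

Our detector responds to light lost from narrow lamp lines, so could zinc imitate either metal? Some may vaporise and reach the trap, but it absorbs at 213.9 nm, far from 228.8 and 253.7 nm. Smoke could absorb broadly, but ashing, hot alumina and trapping separate it from the measurement. With no cadmium or mercury present, we'd expect essentially blank readings at either zinc level.

Could zinc instead hide cadmium by competing for the trap? To mimic a halving, an extra 150 ng, about two nanomoles, would have to halve recovery. Even if all of it arrived, that is very little for a bulk metal trap that takes these metals up by alloying and is heated every cycle. Calcium and iron largely remain in the ash.

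We should therefore see fertilised grain give about half the control's blank-corrected cadmium signal, corresponding to 40 versus 80 µg/kg. Mercury should read the same in both, about 10 µg/kg, and the doubled zinc should not materially affect either comparison.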